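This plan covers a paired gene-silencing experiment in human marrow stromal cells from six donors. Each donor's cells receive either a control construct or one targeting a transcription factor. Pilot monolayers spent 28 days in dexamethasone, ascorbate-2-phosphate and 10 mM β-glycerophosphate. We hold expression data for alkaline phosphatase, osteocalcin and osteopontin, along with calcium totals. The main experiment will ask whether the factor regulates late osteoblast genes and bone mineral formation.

A quick paired test could credit the transcription factor with changes caused by unequal phosphate exposure. Alkaline phosphatase liberates phosphate from β-glycerophosphate, so the dose varies with donor, culture age and feeding. If silencing alters that enzyme, pairing cannot remove the difference, and free phosphate itself shifts osteocalcin and osteopontin.

We will therefore treat the pilot as exploratory and replace β-glycerophosphate with 3 mM sodium phosphate, diluted 1:100 from a sterile 0.3 M stock at pH 7.4. Each construct will also have induced wells without added phosphate. Expression will be compared within donor at each phosphate level.

For mineral, we will wash layers in Tris-buffered saline and extract them in 1 M HCl for 48 hours at 37 °C. We will report calcium by o-cresolphthalein complexone, phosphate by malachite green, and their molar ratio. Values well below bone's 1.63 will be flagged as probable precipitation.

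Results with this approach are mixed across laboratories. Before pooling donors, we will assay spent medium to verify that both constructs experienced similar, steady phosphate.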